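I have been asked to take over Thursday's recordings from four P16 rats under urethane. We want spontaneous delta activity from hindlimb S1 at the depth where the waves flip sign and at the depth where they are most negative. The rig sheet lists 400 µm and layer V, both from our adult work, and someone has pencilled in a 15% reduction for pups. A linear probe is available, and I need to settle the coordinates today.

First I will replace both targets with juvenile ones: about 750–900 µm for the reversal, in layers IV–V, and layer VI for the largest negativity. An anatomical estimate for the latter is 1,500–1,600 µm.

The pencilled correction gives 340 µm, which moves in the wrong direction and should land among positive waves. By P14–16 the layers have roughly their adult thickness. What these pups lack is the strong middle-layer synaptic sinks that later pull the reversal upward. Their dominant generator lies in layer VI, and its return currents make the upper cortex positive.

Because those figures come from few animals, I will span the cortex with the probe in each pup, with the reference in the neck. I will plot mean squared voltage at 0.5–3 Hz against distance from the pia, find the trough, and verify opposite polarity above and below. The median across pups, with its spread, goes on the rig sheet. I should expect weak signals and a gradual transition, so a nearly flat channel at 1,000 µm need not be broken.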